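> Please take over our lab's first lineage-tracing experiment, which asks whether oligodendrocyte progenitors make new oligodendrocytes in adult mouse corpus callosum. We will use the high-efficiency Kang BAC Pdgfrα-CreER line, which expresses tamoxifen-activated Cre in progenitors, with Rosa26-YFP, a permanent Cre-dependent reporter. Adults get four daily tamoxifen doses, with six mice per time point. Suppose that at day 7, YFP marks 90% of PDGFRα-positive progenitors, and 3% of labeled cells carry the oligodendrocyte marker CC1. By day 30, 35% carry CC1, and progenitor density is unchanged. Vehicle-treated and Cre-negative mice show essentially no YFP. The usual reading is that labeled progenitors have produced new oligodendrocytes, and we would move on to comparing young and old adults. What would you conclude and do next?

The rise from 3% to 35% can first be checked as a cell budget. For every 100 labeled cells remaining progenitors, there are about three CC1-positive cells at day 7 and 54 at day 30. With progenitor density constant, that requires roughly 50 surviving differentiated cells per 100 progenitors in 23 days, or about 2% daily. Replacement would take about one division per progenitor every six or seven weeks, somewhat faster allowing for death. That is within the known capacity of adult callosal progenitors.

Direct labeling of existing oligodendrocytes is the main alternative, since they greatly outnumber progenitors and slight misexpression could matter. It should, however, already be visible at day 7, when only 3% of labeled cells carry CC1. Reporter accumulation takes days, and tamoxifen activity declines after dosing, so neither plausibly explains a large delayed wave. Late recombination in the remaining progenitors could enlarge the labeled pool by only about a ninth and would still mark the correct lineage. The blank vehicle and Cre-negative animals dispose of appreciable spontaneous labeling.

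Selective loss of labeled progenitors could raise the percentage without producing anything, but about 94% would have to disappear. With 90% initially labeled and total density unchanged, that would demand almost wholesale replacement by the unlabeled minority, for which nothing here argues. The same high coverage makes an unrepresentative labeled subset unlikely.

CC1 can stain some astrocytes, but these progenitors are known to remain overwhelmingly within the oligodendrocyte lineage in healthy adult white matter. PDGFRα-positive vascular-associated cells are likewise a poor source for so many CC1-positive cells. The marker does not establish myelin formation, but the question concerns cell production.

The usual reading therefore holds with high confidence: labeled progenitors have generated new oligodendrocytes while maintaining their own numbers. The next step is the comparison of young and old adults, using the same design at both ages.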